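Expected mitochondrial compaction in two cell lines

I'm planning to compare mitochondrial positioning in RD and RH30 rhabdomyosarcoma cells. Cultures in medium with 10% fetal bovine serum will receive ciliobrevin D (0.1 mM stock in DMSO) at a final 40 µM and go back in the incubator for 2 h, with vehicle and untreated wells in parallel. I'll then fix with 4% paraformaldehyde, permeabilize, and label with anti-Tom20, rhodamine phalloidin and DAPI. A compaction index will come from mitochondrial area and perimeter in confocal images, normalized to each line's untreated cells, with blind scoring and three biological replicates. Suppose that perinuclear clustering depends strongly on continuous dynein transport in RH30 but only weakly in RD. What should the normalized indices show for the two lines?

Let's write down what each well receives. Going from a 0.1 mM stock to 40 µM is only a 2.5-fold dilution, so the treated wells contain 40% DMSO, as do properly matched vehicle wells. The untreated cells we divide by contain none. Cultures usually tolerate roughly 0.1 to 0.5%, whereas 40% for two hours at 37°C will damage membranes, disrupt mitochondria and the cytoskeleton, and kill or detach most cells.

Could we cancel that by normalizing to vehicle instead? We could not, because dying cells no longer have normal dynein transport for the drug to inhibit. Nor would the damage necessarily be equal in the two lines.

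We might also worry about toxicity from ciliobrevin D itself. However, tens of micromolar for a short exposure is an ordinary working range, and any toxicity would be minor beside that of the solvent.

As written, then, we should expect drug and vehicle wells to look similarly damaged in both lines. Any indices we can measure will reflect shrinkage, swelling and fragmentation, could lie on either side of 1, and will say nothing about dynein dependence. We should check whether the stock concentration is a labelling error and, if it is real, prepare a 10 to 20 mM stock, giving 0.4 to 0.2% DMSO with a matched vehicle. With that correction, your supposition predicts an RH30 index well below 1, an RD index only slightly below 1, and vehicle values near 1 for both.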